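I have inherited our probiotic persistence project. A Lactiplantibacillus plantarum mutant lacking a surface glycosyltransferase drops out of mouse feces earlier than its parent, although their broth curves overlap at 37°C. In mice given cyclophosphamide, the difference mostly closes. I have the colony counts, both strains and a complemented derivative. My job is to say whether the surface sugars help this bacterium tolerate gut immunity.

Before crediting immunity, I need to know whether this mutant can grow in a mouse at its warmest. Mice run from roughly 36.5°C by day to nearly 38°C at night, and growth at 37°C does not guarantee growth a degree higher. Cyclophosphamide can also take about a degree off body temperature, which would selectively help a heat-sensitive strain.

I will test all three strains at 36, 37, 38 and 39°C and at our routine culture temperature. I want both liquid curves and agar dilution spots, since one may show a stronger defect. A calibrated probe goes into medium-filled central and edge wells to confirm ±0.2°C.

For each temperature, I will calculate mutant growth rate divided by parent growth rate over at least three independent runs, which allows for the parent slowing too. Any drop gets mapped in half-degree steps and should disappear with complementation.

Next I will record core temperatures in drug and vehicle mice, in light and dark phases, before dosing and throughout. A poorer ratio at vehicle temperatures than at treated temperatures would signal confounding. Constant relative growth and viability over that range would make cooling unlikely.

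Each group's deficit is mean log10 parent count minus mean log10 mutant count. Both cooling and immunosuppression can shrink it, so even a significant strain-by-treatment interaction won't decide between them.

To decide, I will warm treated mice to control core temperatures, or use a targeted depletion that I have confirmed works without changing temperature. If warming abolishes rescue, I will favor a thermal cause. If rescue remains, immunity is plausible, but so are the drug's effects on the mucosa and microbiota.

The cooling explanation rests on thin evidence from fungi in lungs, so my own measurements must establish whether it applies here.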